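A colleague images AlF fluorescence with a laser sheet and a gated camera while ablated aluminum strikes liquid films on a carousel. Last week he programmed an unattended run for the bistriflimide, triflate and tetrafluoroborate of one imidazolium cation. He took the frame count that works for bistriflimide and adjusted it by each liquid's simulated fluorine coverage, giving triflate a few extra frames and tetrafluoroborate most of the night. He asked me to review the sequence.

The long acquisition is probably assigned to the wrong film. Whatever detector is used, AlF production depends strongly on the anion. Expect triflate to be at least ten times dimmer than bistriflimide despite its exposed CF₃ groups, and tetrafluoroborate to be about as bright as bistriflimide. These guides are not widely tested, so he should image each film alternately with bistriflimide at equal, high fluence and measure the background-subtracted ratio r. He should then multiply the reference frame count by 1/r² if camera background dominates, or 1/r if signal shot noise does.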